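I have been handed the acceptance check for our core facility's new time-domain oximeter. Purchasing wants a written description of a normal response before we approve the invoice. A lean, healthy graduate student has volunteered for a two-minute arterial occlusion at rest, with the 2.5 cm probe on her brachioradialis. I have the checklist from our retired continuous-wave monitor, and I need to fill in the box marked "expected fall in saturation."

I need an expectation from comparable time-domain measurements, because the slope depends heavily on the device. About 4 points per minute for two minutes gives an 8-point fall, from roughly 70% to 62%. A continuous-wave checklist or an oxygen-consumption estimate could have me demanding over 20 points and rejecting a working unit. Greater depth sensitivity does not promise a faster fall, either. Reference data are sparse, so I will mark my figure as provisional, confirm that her finger pulse vanishes, and check first-minute slopes on a few more volunteers.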